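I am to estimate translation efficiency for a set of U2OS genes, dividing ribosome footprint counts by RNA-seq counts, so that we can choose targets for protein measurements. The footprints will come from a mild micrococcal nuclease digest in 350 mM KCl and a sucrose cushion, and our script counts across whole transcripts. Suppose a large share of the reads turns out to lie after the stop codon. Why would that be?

That pattern is a known outcome of this preparation in U2OS cells. Mild digestion gives a greater 3′UTR share at 350 mM salt than at 100 mM, up to a fifth or a quarter of mRNA reads. Heavier digestion brings it down, and the fragments co-purify with ribosomes.

The reason is unsettled. High salt may make digestion milder, sparing pieces that are either weakly protected by ribosomes or simply incompletely cut. I cannot call them translation from counts, yet our script would add them to the numerator and could send us after the wrong proteins. I will count coding regions for the efficiency estimates and sort out the preparation first.

Not every lab obtains the same result, so my first job is a local test.

1. I will split one cell harvest into three portions before lysis.
2. I will lyse in 5 mM MgCl2, 5 mM CaCl2, 1% NP-40 and 1% deoxycholate, with 100 mM KCl for one portion and 350 mM for two, keeping volumes below 1 ml.
3. At room temperature, one portion at each salt level will receive 100 U for 40 minutes. The spare high-salt portion will receive 600 U for 2.5 hours.
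4. I will run identical cushions, sequence in duplicate and calculate each library's 3′UTR fraction of mRNA reads.
5. If lower salt or heavier digestion reduces the fraction by more than the gap between duplicates, I will use that change. This gives me control over the reads without revealing their origin.
6. If the fractions are alike, all the digests could be too strong or too weak, so I will shift the dose range. A second match means I keep our protocol.

I will then make every footprint library with one salt concentration, one detergent mix and one digest, and pick the protein targets from those.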